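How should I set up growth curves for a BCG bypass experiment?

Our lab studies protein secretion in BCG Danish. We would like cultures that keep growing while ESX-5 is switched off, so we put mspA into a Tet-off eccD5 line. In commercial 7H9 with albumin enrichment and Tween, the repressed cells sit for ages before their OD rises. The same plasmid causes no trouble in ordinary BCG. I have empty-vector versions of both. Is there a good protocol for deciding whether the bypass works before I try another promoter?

Change the medium first. Commercial 7H9 supplies roughly 4 µM copper and 3.5 µM zinc, and either can inhibit an ESX-5 conditional strain expressing MspA. You therefore need to omit both. Your healthy parental control does not exclude this, since wild type with the porin can be unaffected while the conditional strain is sensitive even unrepressed.

1. For one litre, combine 2.5 g disodium phosphate, 1 g monopotassium phosphate, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg magnesium sulfate heptahydrate, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg calcium chloride. Supplement with 0.5% glycerol and 0.01% tyloxapol. Leave out copper, zinc, iron, albumin enrichment and Tween.

2. Allow for slower growth and a lower plateau, and only compare cultures sharing a medium. If they barely grow, put back 40 mg/L ferric ammonium citrate first.

3. Give the cultures to be repressed 100 ng/mL anhydrotetracycline for three days. Wash every culture, inoculate at OD600 0.01, and maintain repression with fresh drug weekly.

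4. Grow all four strains with and without drug, including controls lacking glycerol. Keep antibiotics identical, because kanamycin can bind copper and mask sensitivity.

5. In parallel, restore one metal at a time, using 1 mg/L of the copper or zinc sulfate hydrate, or the iron dose above. Suspect metals whenever the unrepressed porin line trails its vector counterpart.

6. Accept the bypass if the repressed porin line keeps up with unrepressed controls, the repressed vector line stays inhibited, and glycerol-free cultures stay flat. Confirm EccD5 depletion by immunoblot and check for the lipid PDIM, whose loss raises permeability by itself. Very late growth could be adaptation or suppressors.

This advice derives from a single M. tuberculosis strain on glycerol, with neither the mechanism nor a toxic threshold established. Step 5 tells you whether it holds for your BCG.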